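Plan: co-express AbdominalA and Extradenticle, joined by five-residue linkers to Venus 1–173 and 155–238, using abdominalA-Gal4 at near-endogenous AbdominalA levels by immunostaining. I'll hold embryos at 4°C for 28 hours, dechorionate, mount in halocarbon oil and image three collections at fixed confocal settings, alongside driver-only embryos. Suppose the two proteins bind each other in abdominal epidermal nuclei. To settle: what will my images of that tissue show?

Let's start with the two proteins binding in a nucleus. That holds the Venus fragments close together, allowing them to fold into one protein and form a chromophore. The 28 hours at 4°C gives this slow process time while largely pausing development, and halocarbon oil lets oxygen through.

Could the fragments assemble on their own and give us the same picture? They do have some mutual affinity, and assembly is essentially irreversible. To dominate, though, chance encounters would have to rival the high local concentration created by binding. That is mainly a problem with strong overexpression, whereas we have near-endogenous AbdominalA and partners that do bind. We should expect it to be a minor contribution. Driver-only embryos measure autofluorescence, so a binding-defective fusion would be the way to measure this contribution if we later wanted to prove specificity.

We should therefore see yellow-green Venus fluorescence in abdominal epidermal nuclei, in segmental bands following the abdominalA-Gal4 domain, clearly above driver-only background in all three collections. Cells outside that domain should stay essentially dark, apart from autofluorescence such as that of the yolk. Brightness will reflect complexes accumulated over time.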